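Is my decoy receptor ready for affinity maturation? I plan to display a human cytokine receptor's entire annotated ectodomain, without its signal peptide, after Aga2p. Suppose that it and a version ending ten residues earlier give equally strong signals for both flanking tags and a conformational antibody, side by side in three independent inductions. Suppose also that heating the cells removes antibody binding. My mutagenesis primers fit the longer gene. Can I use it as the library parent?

Yes. The time to worry is when extra end segments suppress the signal. With human CD19 after Aga2p, retaining the native signal peptide and hydrophobic membrane-proximal stretch greatly weakens both tags and all but erases conformational binding.

Your scenario already includes the comparison that would expose such a problem. The signal peptide is absent, shortening the other end improves nothing, and the heat sensitivity shows that the antibody reports folding. The last ten residues are costing you no signal. Keep the full annotated ectodomain and make the library with your existing primers.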